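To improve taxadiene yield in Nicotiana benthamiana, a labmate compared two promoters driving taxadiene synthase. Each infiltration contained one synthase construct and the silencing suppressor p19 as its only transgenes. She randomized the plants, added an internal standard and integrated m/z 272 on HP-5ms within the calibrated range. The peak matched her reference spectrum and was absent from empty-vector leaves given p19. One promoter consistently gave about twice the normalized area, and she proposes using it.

An ion's peak area measures taxadiene as long as nothing else in that retention window contributes the same ion. In N. benthamiana, this condition can fail when HMGR, especially truncated HMGR, is overexpressed. The enzyme raises a host compound that nearly coelutes on HP-5ms and shares m/z 272, 257, 122 and 107. Such experiments need a booster-only control and a check for 218, 203, 175 and 147.

Her plants received only the synthase and p19. Neither treatment includes HMGR or any other precursor enzyme, so that cause of a false gain is absent. Her empty-vector leaves are the appropriate background control, and the spectral match supports the peak's identity.

The ordinary analysis is therefore right. She should divide each taxadiene area by the internal-standard area, convert it with her calibration curve, and express the amount per gram of leaf. She can then report the ratio between promoters with a confidence interval, treating plants as the replicates. No extra group or new oven program is needed, and she can adopt the better promoter.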